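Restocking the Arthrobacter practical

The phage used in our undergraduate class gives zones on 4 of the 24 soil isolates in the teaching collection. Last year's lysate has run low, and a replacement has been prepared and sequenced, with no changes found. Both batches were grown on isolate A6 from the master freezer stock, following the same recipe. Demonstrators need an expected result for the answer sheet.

1. Read the producer strain on both batch records. Switching producers can change a spot range severalfold despite an unchanged genome. Both records say A6, so that concern does not apply.
2. Put the same four isolates on the answer sheet, because the earlier result describes this very combination of phage and host.
3. Dilute the replacement to last year's working titre, since concentration affects whether faint zones appear.
4. Spot the collection in triplicate as the routine batch check, allowing for an occasional borderline zone. No second propagation host is needed.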